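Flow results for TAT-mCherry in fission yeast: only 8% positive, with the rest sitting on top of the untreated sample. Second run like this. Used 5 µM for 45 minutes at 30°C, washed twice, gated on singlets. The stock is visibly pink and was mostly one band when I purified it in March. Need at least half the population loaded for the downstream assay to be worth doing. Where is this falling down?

My best bet is the loading conditions. TAT fusions often enter yeast poorly, though, so reaching 50% may take a different method. In the order I would check:

1. The loading conditions are weak. Use cells at OD600 0.3 to 0.5. Salt and rich medium interfere with TAT binding, so wash and load without salt in 10 mM MES, pH 6.0, or HEPES, around pH 7, and compare 5, 10 and 20 µM.
2. The TAT has been clipped or the protein has aggregated. Pink only tells you that mCherry survived. Spin the stock hard for 10 minutes, remeasure the supernatant and check by intact mass if you can, since a gel can miss such a small loss. If it is clipped, repurify with protease inhibitors and store aliquots at −80°C.
3. The wall is trapping it. Size alone need not be the obstacle, since the peptide reagent Xfect carries much larger proteins into intact budding yeast, but TAT and fission yeast may differ. To check, try a 10 to 20 minute digest with Zymolyase plus a Trichoderma lysing enzyme mix, keeping 1.2 M sorbitol in every subsequent step.

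To separate these in an afternoon, run intact and digested cells at 5 and 20 µM in the low salt buffer with sorbitol, alongside your current condition and matching untreated controls. Rescue by digestion points to the wall, while improvement in intact cells points to buffer or dose. If nothing helps, suspect the stock.

Include a green viability dye such as SYTOX Green, because dead cells soak up protein and could be your entire 8%. Use 561 nm excitation, as 488 nm barely excites mCherry, and check a few positives by microscopy after a heparin or trypsin wash to exclude surface binding.

If live loading stays well below half, pilot Xfect on intact cells or switch to electroporation. For the latter, start with cells washed in ice cold 1 M sorbitol, 10 to 20 µM desalted protein and a 2 mm cuvette at 1.5 kV, 25 µF and 200 Ω, then adjust the voltage for loading against survival.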